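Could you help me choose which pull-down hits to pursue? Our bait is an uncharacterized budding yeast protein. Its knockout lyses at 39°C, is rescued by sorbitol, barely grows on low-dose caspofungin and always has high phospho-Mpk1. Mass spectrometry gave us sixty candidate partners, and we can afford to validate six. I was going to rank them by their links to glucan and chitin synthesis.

Settle what the knockout suffers from before ranking anything. Cells that retain glycerol develop high turgor and show your whole set of phenotypes despite fortifying their walls. In that case, your filter could discard the relevant partners.

Start by suspending washed log-phase cells in water at an A600 near 0.7. Add Zymolyase 20T to 150 µg/ml and track the fraction of starting absorbance against wild type. Run tubes without enzyme too, because water alone shocks the cells.

Next, measure intracellular glycerol in unstressed cultures, divide by culture density, and include fps1Δ as a known accumulator.

Finally, remove both GPD1 and GPD2 from your knockout, as a single deletion can miss the effect. Repeat the heat, drug and Mpk1 assays.

Keep your ranking if the knockout digests quickly, has normal glycerol and is not rescued. If it digests slowly, holds excess glycerol and is rescued, prioritize partners connected to glycerol metabolism or the Fps1 channel. Should the tests conflict, rank on interaction quality alone. Zymolyase resistance by itself is insufficient, since real wall mutants can acquire it through remodeling.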